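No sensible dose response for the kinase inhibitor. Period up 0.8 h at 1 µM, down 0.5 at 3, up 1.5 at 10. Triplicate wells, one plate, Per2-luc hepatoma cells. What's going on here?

My best bet is that the 1 and 3 µM results are noise, with a possible real effect at 10 µM. Hepatoma rhythms often damp quickly, and if wells scatter with a standard deviation of 0.7 h, a difference between triplicate means has a 95% confidence interval of roughly ±1.5 h. I'd work through these causes in order.

1. The period estimates may be imprecise. Plot individual wells and see whether the vehicle wells span an hour or more. Drop the first 24 h, detrend, and refit a damped sine over the same window of at least three cycles. A real period change moves the peaks further from control with each cycle. If you have only a few shallow cycles, the estimator can determine the sign, probably because the waveform changes between cycles. Check the fit separately against intervals between peaks, troughs, and rising and falling mean crossings, and treat a dose's effect as unresolved if the methods conflict in direction.
2. Plate position may be confounded with dose. Edge wells evaporate faster and see different temperatures, so map the periods onto the layout. Next time, seal carefully, fill the outer wells with buffer and scatter the doses.
3. The top dose may be toxic. Falling signal and rapid damping can produce a falsely long fit. Check viability at the end with a readout that doesn't use luciferase, since some kinase inhibitors also inhibit that enzyme.
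4. The dosing may be uneven. Suspect this if the triplicates agree tightly but the means still zigzag. Make fresh dilutions, look for precipitate, and match DMSO in every well at 0.1% or less.

For the repeat, use half-log steps from 0.1 to 30 µM, with six wells per dose and at least 12 vehicle wells, on three separate days. Synchronize confluent cells with 100 nM dexamethasone for one to two hours, then add the inhibitor in the recording medium. Include longdaysin at 3 to 10 µM, which should clearly lengthen period.

If the controls remain noisy, test the compound in U2OS reporter cells, whose rhythms are more sustained. Opposing effects on two kinases are only worth pursuing if the zigzag reproduces across runs and estimators, in which case try a structurally unrelated inhibitor of the same target.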